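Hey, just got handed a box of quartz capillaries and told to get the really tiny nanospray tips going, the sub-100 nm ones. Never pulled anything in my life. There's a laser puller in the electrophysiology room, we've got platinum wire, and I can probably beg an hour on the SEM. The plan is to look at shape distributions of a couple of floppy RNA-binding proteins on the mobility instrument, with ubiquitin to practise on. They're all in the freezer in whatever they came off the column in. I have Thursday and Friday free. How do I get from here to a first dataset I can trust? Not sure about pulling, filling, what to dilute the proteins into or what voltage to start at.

Spend Thursday on tips and ubiquitin, and Friday on your proteins. Keep some ordinary micron-sized tips as a comparison and fallback.

1. Ask the puller's owner for a quartz programme. On a Sutter P-2000 with 1.0/0.7 mm capillaries, try heat 700, filament 4, velocity 60, delay 145 and pull 175. More heat or pull generally gives finer tips. Wear eye protection and pull twenty.
2. Image three or four end-on by SEM, thinly coated, and use their untouched twins for spraying.
3. Exchange the proteins twice through spin columns into 150 mM ammonium acetate, near pH 7. Spin hard, measure the concentration and dilute to 5 µM. An A260/A280 much above 0.7 suggests bound RNA. These tips tolerate salt, but even ammonium acetate can open up a floppy chain by screening attraction between oppositely charged regions. If your sequences have these, also try 20 mM, solubility permitting, to check for more compact, low-charge ions.
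4. Backfill 3 to 5 µL with a gel-loading tip. Filamented capillaries fill readily, while plain ones need flicking or a gentle spin. Insert the platinum wire into the liquid.
5. Position the tip 2 to 3 mm from the inlet and start at 0.4 kV, rising in 50 V steps. Expect spray by about 1 kV. If nothing comes, check for bubbles or change tips, as more voltage damages them.
6. Soften the instrument until ubiquitin 5+ and 6+ stay compact, then run calibrants with identical mobility settings.

Trust distributions that repeat, charge state by charge state and in relative intensity, across three tips in the same buffer. Positively charged proteins can stick to quartz, so if only ubiquitin sprays, try a wider tip or higher ammonium acetate, remembering that the latter may shift the shapes.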